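A mass spectrometrist would naturally assume that a signal falls in step with the reagent ions generating it. Yet phosphorus depletes the lead ions used to detect chlorine more than it weakens the chlorine signal, probably because the products still react. Dividing by those ions overestimates chlorine.

Yeast geneticists score DNA repair by dividing colonies from cut DNA by colonies from a circular control. A control carrying telomere repeats can fail in Pif1 helicase mutants, probably because of those repeats, inflating apparent repair. Both denominators have responses of their own.

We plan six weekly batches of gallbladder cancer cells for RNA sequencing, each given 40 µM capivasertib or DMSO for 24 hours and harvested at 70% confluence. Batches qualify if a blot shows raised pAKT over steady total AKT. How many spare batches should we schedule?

The failure rate depends on a reference that treatment can reach, and such references may move.

| Case | Reference | Disturbance |
|---|---|---|
| Chlorine | Lead ions | Phosphorus |
| Repair | Circular DNA | Mutation |
| Blot | Total AKT | Capivasertib |

This exposure can lower total AKT, so spares could fail too, leaving you with weakly treated batches.

Schedule about three pilots first, with viability checks. Use them to fix numerical limits and pAKT's direction, usually upward. Qualify batches on reduced pS6/actin, confirmed with pPRAS40, and even actin, whether or not AKT falls. Then budget spares from how consistently the pilots meet that rule.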